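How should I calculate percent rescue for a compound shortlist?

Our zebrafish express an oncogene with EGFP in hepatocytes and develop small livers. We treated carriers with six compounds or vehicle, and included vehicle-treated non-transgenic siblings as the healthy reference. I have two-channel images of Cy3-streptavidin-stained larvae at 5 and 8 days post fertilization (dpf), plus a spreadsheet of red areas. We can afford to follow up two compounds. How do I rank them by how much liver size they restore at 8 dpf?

Best answer: Go back to the images before ranking anything. Streptavidin detects biotin within hepatocytes, and a transgene can abolish that signal while the organ persists. This happens by 7 dpf with UHRF1 overexpression. If your line behaves similarly, a compound that restores staining could win without adding tissue, and one that restores growth alone could score zero.

1. Check the preparation. For repeats, fix overnight in 4% paraformaldehyde, dehydrate into methanol, store overnight at 4°C and rehydrate. Block for 90 minutes with 3% BSA, then apply Cy3-streptavidin at 1:500 overnight at 4°C. Leave out peroxide, and add anti-GFP staining if processing destroys EGFP fluorescence.

2. Compare left-side views in both channels for every treatment and age. Green liver without red, beside well-stained siblings, points to biological staining loss. Keep those larvae. Your spreadsheet is usable only if Cy3 fills the liver in all groups.

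3. Validate EGFP in carriers that have both signals, probably at 5 dpf. Draw each left lobe independently in each channel, omitting yolk and gut. Compute d = ln(EGFP area / Cy3 area), then exponentiate the mean and its confidence limits. Any departure from one must be small beside the rescue you want to detect, and d should be unrelated to size.

4. Given agreement, remeasure every carrier by EGFP, whatever its age or treatment, and use Cy3 for siblings. Without agreement, use sections or breed an independent liver reporter into both groups.

5. Calculate percent rescue as 100 × (T − V) / (S − V). Here T and V are mean EGFP areas of treated and vehicle carriers, and S is mean sibling Cy3 area, all at 8 dpf. Rank on this, allowing for uncertainty.

6. Inspect some 8 dpf livers anatomically. The label swap rests on one transgenic model and assumes that agreement lasts, while dedifferentiation or transgene silencing could hide tissue from EGFP.

Describe the outcome as rescue of projected left-lobe area, name the labels used, and score recovery of staining as its own result.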